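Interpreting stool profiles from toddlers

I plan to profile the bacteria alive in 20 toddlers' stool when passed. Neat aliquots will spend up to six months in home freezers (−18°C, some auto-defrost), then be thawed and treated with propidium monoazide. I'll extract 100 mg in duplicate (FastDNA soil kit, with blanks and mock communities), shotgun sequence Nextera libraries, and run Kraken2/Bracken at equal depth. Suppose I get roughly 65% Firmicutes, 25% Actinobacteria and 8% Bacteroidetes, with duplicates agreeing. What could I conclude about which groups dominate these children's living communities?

Propidium monoazide (PMA) reports membrane integrity at the moment of treatment, which here follows slow freezing without cryoprotectant, up to roughly 200 defrost cycles, and thawing. Cells damaged along the way will be excluded even if alive when passed. Gram-negative Bacteroidetes generally suffer more than thick-walled bifidobacteria and many Firmicutes.

As a rough illustration, if Bacteroidetes began at 30% and a tenth stayed intact, against half of everything else, they would read 3/(3 + 35), or about 8%. A plausible fivefold survival difference could therefore hide a group that outnumbered Actinobacteria. Duplicates share this damage, and extraction mocks never experience it.

PMA can also fall short. A 100 mg portion holds roughly ten billion cells, plus solids that consume dye and block light. Without dilution of around a hundredfold, some dead-cell DNA will escape, which would not reliably cancel the storage bias.

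The result would show only that Firmicutes and Actinobacteria dominate the DNA recovered after storage and PMA. It would not establish the living ranking at passage, and Bacteroidetes are probably underestimated. Instead, keep fresh stool cool and anaerobic, then dilute and PMA-treat it within hours, before freezing. Untreated aliquots would provide total composition for comparison.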